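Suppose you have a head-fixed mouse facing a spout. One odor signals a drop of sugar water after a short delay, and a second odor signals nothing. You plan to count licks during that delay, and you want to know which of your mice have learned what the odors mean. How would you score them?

Take a hint from rats at a food magazine. Some discriminate in entries or latency and hardly at all in time, while others discriminate in time but not entries. One score can therefore make a learner look like a failure. Whether licking behaves that way is something to check, mouse by mouse. You can try each animal's first principal component as an extra summary, but don't let it decide whether one group learned less or simply responds differently. That takes another test of learning. For these mice, compare the odors on bout count, time spent licking and first-lick latency, and report all three beside your lick counts.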